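Unless something stops them, reactions continue while a sample waits. Worms warmed in detergent and protease can yield plenty of RNA, but in fragments, probably because nucleases keep working throughout the slow opening of the animal.

Likewise, the enzyme ACE2 loses its purification handle while sitting in culture medium, probably by clipping it off itself, and so appears poorly produced. Neither loss can be repaired afterwards.

**Exercise**

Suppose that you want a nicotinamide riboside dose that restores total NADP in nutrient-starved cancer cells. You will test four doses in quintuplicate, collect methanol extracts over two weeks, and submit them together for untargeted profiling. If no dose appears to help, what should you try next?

**Solution**

Question the measurement before raising the dose. The cofactors, like the RNA and the handle, may be lost before anyone looks, probably through degradation and interconversion. Feeding could change that loss in either direction, concealing a successful rescue.

Untargeted data can mistake even an NADP increase for a decrease. Inspect precursors and pentose phosphate intermediates for signs of a response, then repeat the same doses on fresh cells. Extract immediately in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Stopping enzymes is only half the job here, because acid attacks NADPH, so neutralise with ammonium bicarbonate after three minutes on ice. Choose the dose from same-day targeted LC-MS of both forms, each calibrated separately.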